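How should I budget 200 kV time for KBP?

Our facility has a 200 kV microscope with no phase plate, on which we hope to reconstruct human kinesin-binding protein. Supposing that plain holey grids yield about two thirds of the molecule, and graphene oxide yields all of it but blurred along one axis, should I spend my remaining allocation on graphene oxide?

Hold that booking, because the plain grids may already contain what you need. At 300 kV with a Volta phase plate, KBP in thin unsupported ice includes an intact minority, about a fifth, which the shortened majority masks. Its varied orientations complement the narrow range on graphene oxide. Further untilted graphene oxide images would largely repeat the views you have.

Recovery hasn't been established without a phase plate, so treat this as your first attempt and inspect the outcome. Starting from all the plain-grid particles, exclude the big incomplete classes and classify the remainder again in 2D with a higher class count. Select crisp averages showing the whole protein, even thinly populated ones, with your graphene oxide classes as a guide. If they add rare views, refine them together with the intact graphene oxide particles, and confirm that the blur shrinks while the whole molecule stays visible.

If they don't, spend the allocation on a trial at 30–35° tilt, which loses some signal but can improve maps below 100 kDa without a phase plate.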